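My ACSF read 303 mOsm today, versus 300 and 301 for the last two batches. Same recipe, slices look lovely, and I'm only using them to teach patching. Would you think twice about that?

No, I'd use it. A reading of 303 mOsm is normal for ACSF, and a difference of 2 to 3 mOsm is within ordinary osmometer and batch variation. I'd only recheck against a standard, and remake the batch if the reading held, when it was about 10 mOsm off your usual value.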